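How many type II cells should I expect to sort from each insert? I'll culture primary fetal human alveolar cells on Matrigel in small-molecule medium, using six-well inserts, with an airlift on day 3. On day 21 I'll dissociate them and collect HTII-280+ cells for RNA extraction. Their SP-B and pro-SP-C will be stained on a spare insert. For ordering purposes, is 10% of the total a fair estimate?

That estimate borrows a yield from one set of conditions and applies it to cells that will leave those conditions early. A population that is still growing when it is switched to a regime better suited to maturation can't be assumed to reach its usual size.

Roughly 10% is what submerged cultures reach at days 7–14. On day 3, the type I-like sheet has only just closed, and the type II cells that later settle on it, perhaps for niche support, are mostly still to come. Expect your sort to fall short, by an amount only a pilot can establish. The spare insert could falsely reassure you, because nearly all of these cells express SP-B and pro-SP-C while immature.

To improve the yield, give the type II cells their submerged period, since they accumulate better that way than in air. Keep the upper chamber filled until day 14, then lift for seven days, which maintains the population while maturing it and preserves your sorting date. Base your order on HTII-280+ counts from pilot inserts grown on that schedule.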